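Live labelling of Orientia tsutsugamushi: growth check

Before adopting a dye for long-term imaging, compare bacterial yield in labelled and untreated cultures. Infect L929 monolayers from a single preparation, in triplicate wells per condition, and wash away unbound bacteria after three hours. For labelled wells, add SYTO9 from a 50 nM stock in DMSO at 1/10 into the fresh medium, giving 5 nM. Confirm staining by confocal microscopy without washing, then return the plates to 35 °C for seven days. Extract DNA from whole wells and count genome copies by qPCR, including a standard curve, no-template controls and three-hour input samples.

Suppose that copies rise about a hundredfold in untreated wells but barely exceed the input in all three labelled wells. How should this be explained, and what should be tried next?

Suppose we blame SYTO9 and turn out to be wrong. What could our controls have missed? The standards and blanks check the qPCR, the input samples check the inoculum, and microscopy confirms staining. None separates the dye from its solvent.

Working back to that addition, we diluted a DMSO stock tenfold, so labelled cultures spent seven days in 10% DMSO. Cells generally tolerate roughly 0.1–0.5% over such periods. At 10%, we expect L929 cells to arrest and largely die, and Orientia needs living host cells to replicate. DNA from the inoculum can persist in the well, leaving counts near input.

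Could SYTO9 itself inhibit replication by binding DNA? Possibly, but 5 nM is a very low dose for near-complete arrest, whereas the solvent alone is sufficient.

The likeliest explanation is therefore DMSO toxicity, and we haven't yet learned whether the dye is tolerated. We should repeat with a 5 µM stock diluted 1/1,000, giving 5 nM dye in 0.1% DMSO, alongside untreated and 0.1% DMSO wells, checking monolayer viability as well as genome copies. A dye-free 10% DMSO condition should reproduce the failure. Only a deficit against the matched vehicle would implicate SYTO9.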